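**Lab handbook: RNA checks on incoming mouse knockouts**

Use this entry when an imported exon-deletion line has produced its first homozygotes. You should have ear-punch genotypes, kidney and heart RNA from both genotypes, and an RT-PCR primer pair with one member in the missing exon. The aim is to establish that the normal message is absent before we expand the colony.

1. **Search genome assemblies with the spliced mRNA before running anything.** Look for intronless matches, even inside other genes' introns. These retrocopies survive the knockout and, when transcribed, can produce a normal-sized band. Use several assemblies, because the reference may miss copies.

2. **Align any copies with the parent.** Pick a restriction site found only in the parental amplicon, because length will not separate them.

3. **Run cut and uncut products from both genotypes.** Loss of the parental fragments is your evidence of knockout. Digest pure parental product alongside to verify complete cutting, and remember that heteroduplexes can resist digestion.

4. **Sequence several clones from any knockout band.** It may contain several copies, so match variants to genomic loci. Truly parental sequence indicates contamination, misgenotyping or incomplete deletion.

5. **Include no-RT controls.** They reveal genomic DNA, although clean controls cannot exclude retrocopy RNA.

6. **Amplify with primers flanking the deletion.** The original pair misses exon-skipped messages.

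How often retrocopies interfere is unknown, so do the search for every line.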